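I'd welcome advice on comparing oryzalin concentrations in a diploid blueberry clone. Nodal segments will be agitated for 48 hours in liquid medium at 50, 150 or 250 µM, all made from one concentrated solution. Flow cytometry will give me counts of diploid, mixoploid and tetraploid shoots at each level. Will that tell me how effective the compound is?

Add a 0 µM group, and bring all four media to the same final solvent concentration. Yield can level off from the lowest dose. With your present series, three similar yields could mean either that every dose worked or that the polyploids would have appeared anyway.

Such drug-free polyploids occur in an accession of Escallonia rosea after shaking with solvent, and during Phalaenopsis regeneration. That makes them worth checking for in blueberry, though it supplies no rate for your clone.

Randomize segments among the four levels, using several jars per level and identical agitation and recovery. Start with generous spares so that about 60 survive at zero. Measure a single shoot from each surviving segment. At every dose, subtract the zero group's tetraploid fraction and calculate a confidence interval for the difference, then do likewise for mixoploids. If all 60 controls are diploid, yields far above 5% need little adjustment.

Attribute to oryzalin any clear climb with concentration or clear margin over zero. Without either, list the polyploids you obtained and report the compound's role as undetermined.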